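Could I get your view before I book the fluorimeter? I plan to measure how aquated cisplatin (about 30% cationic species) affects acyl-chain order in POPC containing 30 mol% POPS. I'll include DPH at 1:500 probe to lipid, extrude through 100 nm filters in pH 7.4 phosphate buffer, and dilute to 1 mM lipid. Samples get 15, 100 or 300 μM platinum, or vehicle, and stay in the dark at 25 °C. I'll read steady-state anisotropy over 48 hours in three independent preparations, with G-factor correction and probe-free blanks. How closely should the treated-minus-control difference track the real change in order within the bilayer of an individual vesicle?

DPH anisotropy reports how freely the probe wobbles during its excited lifetime. To mislead, platinum would have to change the light scattering or that lifetime appreciably.

Aggregation or fusion could add depolarising scatter, which blank subtraction would not remove. At 1 mM lipid there is about 150 μM outer-leaflet POPS, against nominal cation concentrations of 4.5, 30 and 90 μM. The top dose looks substantial, but at pH 7.4 much of the aqua complex deprotonates to neutral hydroxo forms, and phosphate competes for the remainder. Even with gradual coordination to serine headgroups, the vesicles should stay negatively charged. Calcium, a useful comparison, generally needs millimolar concentrations to aggregate PS vesicles, and 70% POPC strongly discourages fusion. Neither process is likely here.

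Platinum could also quench DPH, shortening its lifetime and raising anisotropy without any ordering. However, even diffusion-limited quenching at 300 μM would shorten a roughly 8 ns lifetime by only about 2%, and DPH is buried away from these polar complexes. Surface-bound platinum is also poorly placed for contact quenching. Background scatter from 100 nm vesicles is shared with the controls and largely cancels.

The treated-minus-control difference should therefore closely track the average change in acyl-chain order within separate, intact vesicles, probably to within a few thousandths of an anisotropy unit as a rough estimate. The real change may be small, particularly at 15 μM. The fluorimeter can be booked as planned, using time-matched vehicle controls, and the probe-free blanks will reveal any unexpected rise in scattering.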